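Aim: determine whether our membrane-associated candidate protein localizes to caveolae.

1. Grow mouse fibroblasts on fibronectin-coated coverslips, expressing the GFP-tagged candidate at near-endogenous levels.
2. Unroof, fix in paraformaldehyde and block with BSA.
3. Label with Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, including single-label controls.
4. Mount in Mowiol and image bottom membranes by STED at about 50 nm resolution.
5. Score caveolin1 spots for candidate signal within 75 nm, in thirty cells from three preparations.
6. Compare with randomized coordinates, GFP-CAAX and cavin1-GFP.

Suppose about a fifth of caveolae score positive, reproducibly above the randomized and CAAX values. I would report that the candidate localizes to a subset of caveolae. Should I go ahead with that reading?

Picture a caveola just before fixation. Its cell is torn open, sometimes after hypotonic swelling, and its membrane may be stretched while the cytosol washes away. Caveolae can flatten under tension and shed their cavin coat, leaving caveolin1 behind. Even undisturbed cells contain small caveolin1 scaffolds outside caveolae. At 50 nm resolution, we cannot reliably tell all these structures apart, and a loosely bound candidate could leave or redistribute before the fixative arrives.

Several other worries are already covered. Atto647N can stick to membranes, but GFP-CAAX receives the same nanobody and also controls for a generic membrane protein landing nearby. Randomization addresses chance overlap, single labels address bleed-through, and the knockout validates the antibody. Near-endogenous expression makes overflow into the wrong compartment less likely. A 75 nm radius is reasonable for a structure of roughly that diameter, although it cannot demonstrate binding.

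Detection losses and the mixed identity of caveolin1 spots call for careful wording, but there is a more basic question. Could the candidate beat both controls without being on those spots at all? It could if it sat on another structure that tends to lie beside them. Randomization destroys such adjacency, and a broadly distributed CAAX probe does not reproduce it. At 50 nm resolution, signal from a neighbour's edge could easily fall within our radius.

Whether caveolae have such a neighbour cannot be worked out from this design. There is experimental evidence, though limited, that they often adjoin clathrin-coated structures. A protein on clathrin rims, such as dynamin2, can overlap a minority of caveolae in STED without substantially accumulating on them. Our one fifth could be that, or a real subset, and the percentage cannot decide.

I would hold the claim and make two changes. We label clathrin heavy chain as a third colour in the same membranes, and we score caveolae near and far from it separately, starting with a cutoff of 100 to 150 nm from its edge. Enrichment that persists away from clathrin would support caveolar localization, while overlap only beside it leaves the claim unproven.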